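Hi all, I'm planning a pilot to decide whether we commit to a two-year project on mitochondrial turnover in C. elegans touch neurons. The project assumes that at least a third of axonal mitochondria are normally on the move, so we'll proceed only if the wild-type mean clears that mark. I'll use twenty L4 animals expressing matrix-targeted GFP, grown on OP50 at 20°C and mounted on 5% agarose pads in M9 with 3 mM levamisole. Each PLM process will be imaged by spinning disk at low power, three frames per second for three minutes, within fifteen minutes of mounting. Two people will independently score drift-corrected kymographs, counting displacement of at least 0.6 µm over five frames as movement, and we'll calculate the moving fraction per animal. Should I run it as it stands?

Because your decision rests on an absolute fraction, anything that shifts every animal the same way matters more than scatter. Twenty animals is reasonable for a pilot, and drift correction and two scorers cover the main reading errors. Matrix GFP and OP50 at 20°C are ordinary baseline conditions. Light damage and oxygen depletion under the coverslip could slow transport, but low power and prompt imaging limit both.

Levamisole is harder to dismiss. It holds the worm still by activating nicotinic acetylcholine receptors, so it also drives sustained contraction of the body around PLM and can alter neuronal activity and metabolism. Fifteen minutes offers little protection, since the drug is already acting once the animal is paralyzed. I can't say that 3 mM will suppress mitochondrial movement, but it is a credible risk, and with every animal treated you couldn't detect it.

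Your scoring rule also does more than reject jitter. Five frames at three per second span about 1.3 seconds, so requiring 0.6 µm imposes a minimum speed of 0.45 µm per second, or 0.36 if you mean five intervals. Axonal mitochondria typically travel at a few tenths of a micrometer per second. One moving steadily at 0.25 could cover 45 µm during your movie and still count as stationary, with both scorers agreeing.

The true fraction may well be below a third, since most axonal mitochondria are usually parked. But this design would leave you unable to tell that from an undercount, with two years riding on the answer.

I wouldn't run it as it stands. Immobilize the animals without drug, using polystyrene nanobeads on 10% agarose pads, and define movement beforehand as a directed run of, say, at least 2 µm with no five-frame limit. Then apply your one-third criterion. I'm confident the scoring change is needed, and less sure that levamisole would distort the result, but avoiding it costs very little.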